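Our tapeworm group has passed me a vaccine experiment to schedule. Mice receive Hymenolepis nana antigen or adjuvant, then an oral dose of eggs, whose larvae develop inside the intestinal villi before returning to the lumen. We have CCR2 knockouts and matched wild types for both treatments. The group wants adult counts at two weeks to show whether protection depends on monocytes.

I could lose the unvaccinated knockouts before counting, which would sink a four-group interaction test. Such mice can bleed fatally when H. polygyrus larvae leave the gut wall. That evidence is slim and may not extend to tapeworms, so I will pilot a few under agreed humane endpoints, watching closely around emergence. If any succumb, I will sample matched groups before emergence to measure establishment. My main late comparison will be vaccinated knockouts against vaccinated wild types, with wild-type controls proving infection. I will report survival throughout and never score a missing group as zero.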